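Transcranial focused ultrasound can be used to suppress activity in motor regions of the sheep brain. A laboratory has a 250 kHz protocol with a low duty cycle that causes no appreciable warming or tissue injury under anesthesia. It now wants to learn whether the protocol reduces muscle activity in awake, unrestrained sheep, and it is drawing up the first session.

Can the existing intensity be assumed suitable?

No. Undamaged tissue says little about awake tolerance, and most sheep may respond with head shaking or sudden movement despite the low duty cycle.

How should the intensity be chosen?

Give every sheep a test exposure of roughly ten seconds. Whenever it reacts, reduce the output and try again until it is undisturbed.

Will enough intensity remain?

Often it will. Expect about a third of the original, roughly 5 W/cm² in situ, which can still produce detectable suppression. Evidence is sparse, so confirm the effect against controls.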